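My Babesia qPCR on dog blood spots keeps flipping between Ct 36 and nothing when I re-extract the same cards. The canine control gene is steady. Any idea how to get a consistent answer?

Those samples are probably at the detection limit, where a reaction catches a copy or two by chance. The steady canine control argues against variable extraction.

Get more blood into each reaction by using three or four punches, eluting in 50 µL and adding 5 µL or more of template, checking that the control Ct falls accordingly. Run triplicates and set a rule beforehand, such as two of three for a positive, with single hits repeated and reported as equivocal if unconfirmed.

Trace contamination can look identical, so punch and extract several blank cards alongside. If any amplify, clean up and replace reagents first.

For dogs that remain equivocal, extract 200 µL of fresh EDTA blood or use a multicopy mitochondrial target, since a negative spot cannot exclude light infection.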